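A lipid film five nanometres thick can read over twice that on mica under an ion-conductance microscope. The probe's hovering distance changes with surface charge, and this gets booked as height. Steps between identically charged surfaces come out right.

I also read that low spinal fluid protein levels can accompany MRI signs of white matter damage. Possibly enlarged brain cavities contribute to both, by diluting proteins and contaminating voxels. In both cases, something incidental may enter the number.

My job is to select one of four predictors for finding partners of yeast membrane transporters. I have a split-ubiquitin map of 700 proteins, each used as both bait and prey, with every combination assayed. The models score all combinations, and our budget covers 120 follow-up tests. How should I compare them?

My candidates may include a class with unusually good odds, and favouring it would lift a score regardless of skill. Fondness for self-pairs would be my charge or cavity size. They are far richer in positives in human maps, and if that holds here, I could select a homodimer spotter that finds no partners. Unlike cavity size, this contribution can be removed cleanly.

I'll check by calculating the positive fraction on and off the diagonal, and counting self-pairs in each top 120. Then I'll exclude self-pairs from candidates and held-out positives, discard training pairs, and take a fresh 120. Precision there decides my choice, with self-interaction prediction scored separately.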